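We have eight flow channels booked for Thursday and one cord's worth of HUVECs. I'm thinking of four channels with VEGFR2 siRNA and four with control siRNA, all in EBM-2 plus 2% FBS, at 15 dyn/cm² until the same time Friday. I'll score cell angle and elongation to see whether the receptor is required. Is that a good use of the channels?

Switch two control and two knockdown channels to M199. With EBM-2 throughout you would miss the phenotype, because VEGFR2-silenced HUVECs orient and elongate in it. In M199 the same knockdown suppresses both behaviours, for reasons still unexplained.

Give both media 2% FBS and 1% penicillin/streptomycin, leave out growth supplements, and keep your shear and timing. Make sure the knockdown worked and the cell sheets stayed whole in each medium, then compare the gap between control and knockdown across media. Report both, and book later VEGFR2 runs with M199.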